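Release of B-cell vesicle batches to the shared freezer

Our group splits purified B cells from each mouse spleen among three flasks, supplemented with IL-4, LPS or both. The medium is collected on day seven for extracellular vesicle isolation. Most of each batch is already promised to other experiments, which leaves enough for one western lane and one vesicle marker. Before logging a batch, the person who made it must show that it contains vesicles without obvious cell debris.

1. **Use anti-mouse CD9 for all three flasks.** The stimulus changes which tetraspanins a blot can find. IL-4 alone gives dependable CD9 but unreliable CD81 and CD63. LPS gives strong CD9 and CD81 with weak CD63, and the combination gives all three strongly. Choosing CD81 because it is on the B-cell surface risks failing good IL-4 batches.

2. **Clear and pellet the medium.** Spin at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes, keeping the supernatant each time, to remove cells and larger material. Collect vesicles at 118,000 × g for 70 minutes.

3. **Process cell-free medium identically.** Serum may contribute its own CD9.

4. **Pilot the antibody on each condition.** The marker pattern rests on sparse, qualitative evidence, and its CD63 signal may be inflated by a reporter in the mice used. If you change age, species, stimulus or culture length, pilot all three tetraspanins.

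5. **Load about 10 µg in non-reducing SDS buffer.** Many tetraspanin antibodies need intact disulfide bonds. Include cell lysate and the medium control, and confirm loading with Ponceau. Use less protein only if the pilot shows it is detectable.

6. **Cut the membrane near 50 kDa.** Probe the bottom for CD9 (22–27 kDa) and the top for the debris marker calnexin (about 90 kDa), so one lane answers both questions.

7. **Release batches with CD9 clearly above the medium control and no detectable calnexin.** The lysate must show calnexin, or its absence elsewhere means nothing. This conventional rule does not guarantee downstream performance.

8. **Investigate before discarding.** If CD9 is blank, run a known positive to exclude antibody failure. Never fail an IL-4-only batch for lacking CD81 or CD63, which may simply be below detection.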